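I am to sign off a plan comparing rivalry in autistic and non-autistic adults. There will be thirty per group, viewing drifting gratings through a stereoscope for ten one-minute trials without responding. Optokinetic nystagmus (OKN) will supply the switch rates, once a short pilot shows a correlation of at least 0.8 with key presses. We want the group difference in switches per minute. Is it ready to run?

What would that pilot tell me? It would show that an automatic count tracks a reference, but we want an answer in real units. A count can track beautifully while losing a fixed share of events and gaining a steady number of imaginary ones. Each true increase then registers only in part.

So our slower group could read high and our faster group low, and I would report too modest a difference. That is the tendency with OKN, even at correlations near 0.9. Those two errors probably explain it, but the evidence is too slight for me to borrow anyone's coefficients, or to assume that brief percepts are what gets lost.

I'll expand the pilot before signing. It needs slow and fast switchers from both groups, doing reported rivalry and replay with physical reversals. Regressing OKN rate on reference rate will estimate the hit fraction, h, from the slope and the false rate, f, from the intercept. I'll compare both between groups, along with blinks and tracking loss, since extra false detections in the faster group could exaggerate the gap instead. Shared errors mean dividing the gap by h, and unequal ones mean using (measured − f)/h group by group. I'll report raw and corrected values, noting that the coefficients may shift under passive viewing.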